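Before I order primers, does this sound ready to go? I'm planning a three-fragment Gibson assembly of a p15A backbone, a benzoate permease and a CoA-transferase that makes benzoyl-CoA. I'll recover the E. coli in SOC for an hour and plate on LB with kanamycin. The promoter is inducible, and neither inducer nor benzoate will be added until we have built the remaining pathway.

I'd hold the order. Your intermediate is safe only if leaving things out brings its activity to nothing. Usually that just makes the activity small, and small can be plenty when the response is sensitive. Fly anatomists, for instance, can see a synaptic marker glowing where they never switched it on, possibly because it is expressed independently of its genetic driver.

They get misleading spots, whereas you may get no correct colonies. Expect some permease and transferase without inducer, and remember that both your media contain yeast extract, with its traces of benzoate derivatives. E. coli has no way to metabolize the product, so its modest CoA reserve probably becomes stuck there. It would look just like a bad Gibson reaction.

These two genes can resist being cloned together, and the way around it is to add more. Design primers to bring a thioester-consuming step into that same assembly. Use your next pathway enzymes if they release CoA or make a labile thioester with cosubstrates the host provides. Otherwise use biphenyl synthase. The consumer can be slow, as it only has traces to handle. Once you have clones, make sure that both permease and transferase still work.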